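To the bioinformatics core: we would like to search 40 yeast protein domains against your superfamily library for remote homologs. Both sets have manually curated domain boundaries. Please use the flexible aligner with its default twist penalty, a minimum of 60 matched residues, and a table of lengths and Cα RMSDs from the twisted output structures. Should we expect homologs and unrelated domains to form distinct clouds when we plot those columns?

Poor domain boundaries are the familiar reason for a muddled plot, but curation on both sides takes care of that. We would draw your attention to the stage at which the distance is recorded, after one object's sections have been individually moved onto the other. A measurement made then mostly reports whether the sections are alike. It says much less about whether they were put together alike, which is often what distinguishes a true counterpart from a chance one.

Our library holds many domains unrelated to yours that nonetheless contain similar short fragments. Twisting will pull their RMSDs down toward those of real homologs, penalty notwithstanding. Expect more overlap between the clouds than rigid scoring would give, with some persuasive-looking hits to the wrong superfamily. We can't predict how much more.

We suggest keeping the flexible search for its residue matches and replacing the RMSD column. We would set aside the twisted structures, read the N matched Cα pairs from the original files, and superpose them with one rotation and translation. Outlier rejection would be disabled, as the misfits carry information. These RMSDs should generally be higher than the twisted ones, so any old cutoff must be replaced. We would train a boundary of the form RMSD − mN at 90% sensitivity and test it on held-out superfamilies, reporting sequence-similar decoys separately from the easier random pairs. Please make your homology calls from that plot of rigid RMSD against length.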